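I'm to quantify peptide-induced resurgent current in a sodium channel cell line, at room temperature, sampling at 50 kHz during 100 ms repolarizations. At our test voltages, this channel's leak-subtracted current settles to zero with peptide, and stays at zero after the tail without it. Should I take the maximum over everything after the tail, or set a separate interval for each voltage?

Searching a whole step means naming whatever is largest "resurgent". That inflates the answer if another process supplies current too. It happens with Nav1.9, where FHF-mediated resurgence peaks near 2 ms, but a slow, lasting current, probably window current, develops even without FHF and can win the search.

For that to happen to me, something would have to conduct besides the tail and the resurgence. Yet nothing follows the tail without peptide, and nothing lingers with it. Separate intervals would have nothing to exclude.

I'll take the largest leak-subtracted inward current after the tail, divide by that cell's peak transient current, and plot the percentage against voltage.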